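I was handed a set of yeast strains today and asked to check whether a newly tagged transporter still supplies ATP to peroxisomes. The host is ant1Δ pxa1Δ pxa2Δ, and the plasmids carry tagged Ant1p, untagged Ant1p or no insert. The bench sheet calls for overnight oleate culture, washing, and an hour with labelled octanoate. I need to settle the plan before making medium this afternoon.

Could the oleate hide anything? It would concern me with ABCD2 or ABCD3, because they carry the resulting oleoyl-CoA, which apparently competes with ATP. For those I would grow the cells on ethanol without fatty acids.

But both my inserts are Ant1p, an adenine nucleotide carrier whose activity shows up well after oleate growth. That concern does not apply, so I will follow the sheet. I will calculate labelled CO₂ plus acid-soluble products per cell per hour, subtract the empty-vector rate, and compare tagged with untagged protein.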